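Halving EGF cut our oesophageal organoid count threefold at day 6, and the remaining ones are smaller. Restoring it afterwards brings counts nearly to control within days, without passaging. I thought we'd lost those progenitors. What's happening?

Most likely the progenitors were there all along, growing too slowly to be counted. With less EGF, they divide less or pause, leaving single cells and small clusters below your day 6 size cutoff. Restore EGF and those clusters cross the line. Smaller organoids and a quick recovery without passaging both fit that, so your count was probably reporting growth as much as survival. Using the same cutoff for both groups still undercounts the one with smaller clones, so report organoid number and size separately, and don't read the count as progenitor frequency.

A threefold drop is steep for only half the EGF, but it can happen if many organoids sit near the cutoff. It may also mean that your usual dose is barely sufficient. If you normally use around 50 ng/ml, try a fresh aliquot stored with carrier protein, and feed every two days.

The quickest check is to reanalyse your day 6 images with a lower cutoff and plot the sizes. Similar total numbers, shifted towards small objects, would support this explanation. Next time, image the same fields from day 1 through the rescue, and keep one group in low EGF throughout. If that group catches up, growth was merely slow. If its clusters stay static while the rescued ones expand, they were arrested.

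To find out whether progenitor capacity is fully intact, dissociate control and rescued cultures and replate equal numbers of live cells in full medium. Harvest whole wells, since picking visible organoids would leave the smallest clones behind. Similar secondary formation efficiency would argue against any lasting loss.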